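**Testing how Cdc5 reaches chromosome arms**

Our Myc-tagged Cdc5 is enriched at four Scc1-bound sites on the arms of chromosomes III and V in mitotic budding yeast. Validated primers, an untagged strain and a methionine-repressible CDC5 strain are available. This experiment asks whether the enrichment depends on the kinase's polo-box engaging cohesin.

1. **Build W517F/V518A/L530A to disrupt the peptide-binding cleft.** W517F/H641A/K643M also works. The familiar phosphate-pincer allele, H641A/K643M, removes only about a third to a half of the signal, making docking look partly dispensable. Include it only as a partial mutant.

2. **Express each tagged allele from the CDC5 promoter in the repressible strain.** Cells cannot grow on the triple cleft allele alone.

3. **Arrest in G1 and add methionine for about 30 minutes.** Release into nocodazole with methionine, so that wild-type expression stays off.

4. **Measure ChIP/input at all four sites.** Report (mutant − untagged)/(wild type − untagged) to correct for background. Skip centromeres, where Cdc5 is scarce relative to cohesin.

5. **Compare protein levels by immunoblot.** Low abundance would mimic failed docking.

6. **Test Scc1 with serines 183, 194, 195, 219 and 220 all changed to alanine.** Loss of Cdc5 while Scc1 remains bound supports docking without relying on a possibly misfolded kinase.

The expected size rests on limited measurements, so run both allele types side by side.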